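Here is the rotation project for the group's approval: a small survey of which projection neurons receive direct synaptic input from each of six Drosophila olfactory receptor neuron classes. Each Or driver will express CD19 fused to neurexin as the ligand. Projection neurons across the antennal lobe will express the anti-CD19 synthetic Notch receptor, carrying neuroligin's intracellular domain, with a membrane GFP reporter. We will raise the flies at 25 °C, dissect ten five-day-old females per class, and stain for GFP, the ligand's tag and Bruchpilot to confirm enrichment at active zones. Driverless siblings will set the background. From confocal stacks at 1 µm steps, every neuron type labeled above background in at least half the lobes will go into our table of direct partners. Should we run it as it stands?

Let's start with what could make a neuron green without its being a partner. The receptor can leak, but our driverless siblings measure that. Transient developmental contacts could leave lasting GFP, but Or drivers generally switch on late in pupal life, after the glomeruli have formed. Could we be gluing the cells together through neurexin and neuroligin? The receptor carries only neuroligin's intracellular domain, so that binding is unavailable, although overexpression could still perturb synapses.

The harder problem is that the receptor detects ligand on a touching membrane, whether or not there is a synapse. We are relying on targeting to make those equivalent, so how good must it be? Suppose active zones occupy 5% of the terminal surface and carry ligand at ten times the density elsewhere. That gives us 50 units at synapses and 95 outside them. Even a hundredfold enrichment leaves about 16% outside. Receptor targeting should improve the discrimination, but we don't know by how much, or how little contact suffices when GFP can accumulate for days.

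Would the Bruchpilot stain settle it? It can show enrichment, but not that the remaining ligand is too sparse to signal. Our 1 µm steps are also about fifty times a typical 20 nm cleft, so we cannot distinguish a synapse from a neighboring membrane. Driverless flies have no ligand and cannot reveal this error. Nor does requiring half the lobes remove it, because the anatomy is stereotyped and an incidental contact can recur in every fly.

For a uniglomerular neuron filling the driven glomerulus, direct input is very likely anyway. The risk falls on the interesting entries, such as multiglomerular neurons and those from adjacent glomeruli. We don't know that they will be mislabeled, but this design could not tell us if they were.

So we should keep the crosses and imaging, but change the rule for the table. We list labeled types as candidate partners, and call them direct only where the public electron microscopy connectomes show synapses from that receptor neuron class. That costs no extra flies, and I am confident that labeling alone cannot support the stronger claim.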